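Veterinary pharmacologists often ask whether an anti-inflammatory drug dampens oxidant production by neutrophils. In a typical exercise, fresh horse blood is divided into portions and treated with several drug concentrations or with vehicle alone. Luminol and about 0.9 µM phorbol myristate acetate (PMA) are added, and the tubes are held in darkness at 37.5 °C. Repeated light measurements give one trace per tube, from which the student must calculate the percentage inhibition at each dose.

The calculation is meaningful only when the traces extend past their peaks. Under these conditions, untreated equine blood reaches maximum emission at approximately 50–60 minutes, against the 10–15 minutes familiar from pigs or deer. A half-hour assay therefore compares rising limbs, and a drug that merely postpones the burst will appear to suppress it.

Collect a reading every 5 minutes for 90 minutes or longer, including an unstimulated buffer control. In a preliminary run, verify that both the vehicle and the highest dose produce traces that descend. Prolong the assay whenever a maximum occurs near its end. This check matters because information on equine timing is sparse, and the estimate cannot be assumed for isolated neutrophils or other stimulants.

Examine the complete curves first, then calculate areas over the same interval for all portions of a sample:

Inhibition of light output (%) = 100 × (1 − treated area / vehicle area).

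Neutrophil count cancels within this ratio because the portions share one draw. Report any shift in peak time separately, so that delay can be distinguished from suppression.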